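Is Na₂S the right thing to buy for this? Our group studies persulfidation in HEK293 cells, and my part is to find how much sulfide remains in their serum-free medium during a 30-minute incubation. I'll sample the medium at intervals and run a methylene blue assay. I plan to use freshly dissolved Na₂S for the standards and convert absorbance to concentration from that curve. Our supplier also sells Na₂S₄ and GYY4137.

Yes, it is. Donor choice becomes a problem when you rely on a short salt pulse to increase persulfidation at protein sites. In HEK293 cells, that gives almost no measurable increases, while polysulfide gives a very broad rise. Labs see different outcomes with the salts across cell types and assays, so whoever measures the proteins should check that response directly.

Your readout, though, is sulfide itself. The standard only has to supply a known amount to the color reaction, and no protein needs to be modified. Neither a polysulfide nor a slow donor such as GYY4137 would give you that defined amount.

Make the stock fresh, allowing for water of hydration when you weigh it, and keep the tubes capped to limit losses. Dilute the standards in the same medium as your samples and include a medium blank. Develop standards and samples promptly and identically, plot blank-corrected absorbance against concentration, and read your unknowns within the linear range. Buy the Na₂S and run your usual curve.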